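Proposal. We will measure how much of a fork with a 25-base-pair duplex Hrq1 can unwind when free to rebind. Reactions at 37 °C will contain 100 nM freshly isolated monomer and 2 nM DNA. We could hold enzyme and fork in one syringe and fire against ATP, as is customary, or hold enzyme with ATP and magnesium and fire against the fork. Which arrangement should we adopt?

Review. Oligomers in the stock would be most reviewers' concern, but isolating the monomer addresses that.

Your options end in the same mixture while giving the protein different pasts. Identical final ingredients do not guarantee identical activity, since the state in which an enzyme enters a reaction may carry over into it. For Hrq1 the difference is large, and persists in monomers, although its cause has not been established. A fork that stops near one-third unwound in your first arrangement can pass two-thirds in your second. With the first alone, you might wrongly report that the enzyme struggles with this duplex.

Make the ATP-first arrangement your main assay, and run the customary one beside it to measure the effect on your fork. Preincubate both for five minutes, with final concentrations of 2 mM ATP and 10 mM magnesium. Compare total amplitudes and rates, remembering that ATP-first rates include DNA binding, and state the mixing order beside every plateau.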